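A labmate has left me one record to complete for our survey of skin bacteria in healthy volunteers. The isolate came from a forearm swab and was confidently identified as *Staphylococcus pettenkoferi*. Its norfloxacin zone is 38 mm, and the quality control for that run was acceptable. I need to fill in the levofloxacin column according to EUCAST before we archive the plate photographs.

At 38 mm, this zone sits right around the species' typical 36 mm. Trouble arises when *S. pettenkoferi* clears the 17 mm cutoff with a much smaller zone, such as 22–25 mm, because resistant isolates can land there. I would then measure a levofloxacin minimum inhibitory concentration, and I would also consider one if a bloodstream or bone infection needed treating. Here the zone is undiminished and the volunteer is healthy, so the usual inference is appropriate. I am entering "susceptible, increased exposure" (I).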